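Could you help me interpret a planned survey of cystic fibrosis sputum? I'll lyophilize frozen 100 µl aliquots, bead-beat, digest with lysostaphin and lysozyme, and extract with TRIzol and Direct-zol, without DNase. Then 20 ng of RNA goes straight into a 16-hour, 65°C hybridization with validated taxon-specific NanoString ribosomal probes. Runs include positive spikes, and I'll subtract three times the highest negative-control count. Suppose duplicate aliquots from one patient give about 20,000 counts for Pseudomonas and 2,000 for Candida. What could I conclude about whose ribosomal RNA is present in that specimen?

NanoString counts individual molecules that have bound both a capture probe and a barcoded reporter. There is no amplification, and the target must be single-stranded for the probes to pair with it. Ribosomal RNA suits this well because it is so abundant.

Skipping DNase does raise the question of whether ribosomal genes could contribute, since some DNA can come through a Direct-zol column. To matter, that DNA would have to be both accessible and comparable in copy number to the RNA, and it is neither. Your protocol has no heat-denaturation step, and genomic DNA stays essentially double-stranded at 65°C in hybridization salt. Also, Pseudomonas aeruginosa has four ribosomal operons per genome, against roughly thousands of ribosomes even in a slowly growing cell. Candida has on the order of a hundred gene copies, against tens of thousands of ribosomes or more. Extracellular DNA in sputum narrows those gaps somewhat, but most of it is human, and the extraction favours RNA. Any DNA contribution should be far too small to explain either signal.

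Negative controls typically give tens of counts or fewer, so both 20,000 and 2,000 are comfortably above your threshold. The positive spikes show that hybridization and counting worked, and agreement between aliquots shows that the finding is reproducible within the specimen.

You can therefore conclude that the specimen contains ribosomal RNA from both Pseudomonas and Candida, at the taxonomic resolution your probes were validated for. The Pseudomonas signal is about ten times the Candida signal in the extracted RNA. Report that as a ratio of rRNA signals, since ribosomes per cell, lysis and probe efficiency differ between a bacterium and a yeast, and it won't translate directly into cell numbers.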